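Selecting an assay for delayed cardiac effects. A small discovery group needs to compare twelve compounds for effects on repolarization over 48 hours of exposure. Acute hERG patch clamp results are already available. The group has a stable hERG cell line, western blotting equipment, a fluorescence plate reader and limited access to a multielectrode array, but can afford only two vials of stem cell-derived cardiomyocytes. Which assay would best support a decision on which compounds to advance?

I would base the decision on 48-hour multielectrode array recordings in cardiomyocytes, after prioritizing compounds with a hERG trafficking western. The blot cheaply detects a major delayed liability that acute patching misses, while the array measures repolarization itself.

Treat the hERG line with all twelve for 24 and 48 hours at roughly 1, 10 and 30 times the expected free therapeutic concentration, or 0.1, 1 and 10 µM if that is unknown. Include vehicle, 10 to 30 µM pentamidine and a plate reader viability assay. Selective loss of the mature 155 kDa band relative to the 135 kDa band suggests impaired trafficking. Avoid boiling the lysates, which aggregates hERG.

Take the best three or four onto the array, using one vial and reserving the second for confirmation. Aim for two or three concentrations with at least three wells each, plus vehicle, pentamidine and dofetilide controls. Record rate-corrected field potential duration and arrhythmic events at baseline and at 1, 24 and 48 hours, well clear of medium changes. Spotting cells directly over the electrodes stretches each vial.

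Some compounds lose activity in medium, even without serum, and can look falsely clean. For finalists with measurable hERG block, patch the line with a blocking concentration in saline and in assay medium kept on cells for 48 hours, including drug-free controls. Otherwise, have the free concentration measured. If exposure falls short, treat a negative as inconclusive and retest higher.

Advance compounds that are clean in both assays and have an adequate acute hERG margin, since a normal blot cannot exclude effects on other currents. If array access falls through, calcium transient duration is a reasonable surrogate, provided the reader has fast acquisition and temperature control.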